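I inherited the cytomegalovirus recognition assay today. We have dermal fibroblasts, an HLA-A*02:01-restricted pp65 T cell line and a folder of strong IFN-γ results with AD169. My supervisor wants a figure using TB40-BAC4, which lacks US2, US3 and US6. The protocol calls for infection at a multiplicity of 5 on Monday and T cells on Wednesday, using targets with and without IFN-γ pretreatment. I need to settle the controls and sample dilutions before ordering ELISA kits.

My first thought was that three missing immunoevasins should make recognition easy. But US11 remains, and HLA-A*02:01 is sensitive to it. Our old results probably look so good because AD169 brings in enough pp65 to get ahead of evasion. They cannot tell me what a strain with less pp65 will display after 48 hours. I should plan for Wednesday's infected targets to look like uninfected ones, including those given IFN-γ.

That settles the dilutions. I will run those supernatants neat, since dilution could hide whatever small response exists, and keep serial dilutions for positive controls.

Next I need to make a negative result interpretable. I will prepare uninfected, peptide-loaded and AD169-infected targets from a single fibroblast line. I must check that it carries HLA-C*07:02 as well as HLA-A*02:01, because HLA-C*07:01 will not do. Then an HLA-C*07:02-restricted IE-1 clone, whose recognition largely survives US11, can tell me whether those same infected cells are visible at all. To strengthen that control, I will give 300 U/mL IFN-γ for 72 hours before infection and wash before adding T cells.

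For each effector I will report (infected − uninfected) / (peptide-loaded − uninfected). If pp65 comes out near zero while peptide and IE-1 responses work, I will call it poor presentation of that epitope. If both effectors see only peptide, I will stain for IE-1 to check infection. I cannot blame US11 without a matched virus lacking it.

I also should not promise a blank. The evidence is limited and other groups' findings vary. Engineered pp65-specific T cells present from infection onward can respond to TB40, for example. Before committing to the figure, I will use one stock to pilot earlier addition, other doses and other effectors, changing one thing at a time.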